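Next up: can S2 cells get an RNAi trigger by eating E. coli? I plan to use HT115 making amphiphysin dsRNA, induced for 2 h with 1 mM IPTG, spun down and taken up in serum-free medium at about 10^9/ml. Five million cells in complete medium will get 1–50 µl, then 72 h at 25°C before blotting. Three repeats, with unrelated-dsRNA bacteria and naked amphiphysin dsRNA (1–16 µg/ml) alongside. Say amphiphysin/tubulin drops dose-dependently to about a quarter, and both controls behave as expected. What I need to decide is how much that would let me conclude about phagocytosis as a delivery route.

The dsRNA starts inside the bacteria, and pelleting leaves most previously released material behind. In the culture, it can enter phagosomes, remain in uneaten bacteria, be degraded or leak out. Leakage deserves attention because S2 cells take up free dsRNA.

The largest dose contains about 5 × 10^7 bacteria. At a rough 1–10 fg of dsRNA each, complete release would supply 0.05–0.5 µg, or about 0.02–0.25 µg/ml in 2–3 ml. Partial leakage would supply much less. If naked dsRNA needs micrograms per millilitre for comparable knockdown, leakage falls well short, although that comparison weakens if 1 µg/ml already saturates the response. Bacterial growth could enlarge the supply, but should be negligible if the medium contains effective antibiotics, and otherwise would be conspicuous.

Once engulfed, some dsRNA must escape digestion and reach Dicer. The unrelated-dsRNA bacteria exclude a general feeding effect on amphiphysin/tubulin.

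The result would show that the bacteria deliver a sequence-specific RNAi trigger, with phagocytosis the likeliest route. Establishing that engulfment is required would take a further check, such as finding no knockdown when the bacteria are held behind a 0.2 µm membrane.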